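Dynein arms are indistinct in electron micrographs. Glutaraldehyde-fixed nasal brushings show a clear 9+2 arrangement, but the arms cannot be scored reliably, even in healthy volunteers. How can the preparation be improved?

Try adding tannic acid first. A clear 9+2 pattern with faint arms in healthy controls usually means too little contrast, and tannic acid helps the arms take up heavy metals.

1. Rinse fresh brushings briefly in medium to remove mucus, then promptly fix in fresh 2.5% EM-grade glutaraldehyde in 0.1 M cacodylate, pH 7.2 to 7.4. Split one healthy sample to compare 0, 0.1 and 0.5% tannic acid.
2. Wash thoroughly to prevent precipitate, postfix in 1% osmium tetroxide for an hour, rinse in water, and stain en bloc with 1% uranyl acetate.
3. Cut sections at about 70 nm, since very thin ones contain little arm material, and stain with uranyl acetate and lead citrate.
4. Image at about 50,000 times or higher, accepting only true cross sections with all nine doublets crisp. Tilting the stage rescues slightly oblique ones.
5. Score at least 50 cilia from several intact cells, avoiding tips and bases, where arms are normally absent.

For existing blocks, recut, restain and average aligned doublet images. If the background still obscures the arms, briefly extract a separate fresh aliquot with Triton X-100 before fixation.

Judge success by the outer arms, as inner arms are faint even in good preparations. Immunofluorescence for DNAH5 and DNALI1 is a useful fallback, so save some air-dried slides from each brushing.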